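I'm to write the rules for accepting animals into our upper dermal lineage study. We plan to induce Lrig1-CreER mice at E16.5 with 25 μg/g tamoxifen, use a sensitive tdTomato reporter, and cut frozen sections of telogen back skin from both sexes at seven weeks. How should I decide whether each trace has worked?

Any rule will rest on a map of where one marker belongs, and that map was drawn under particular conditions. Populations that never showed up then can show up when the conditions change, and get mistaken for the intended one. Chromatin researchers meet this with MPP8, a protein used to locate the silencing complex HUSH. It also sits on the genome without HUSH, so its territory is larger than the complex's.

My marker is Lrig1-CreER, and my condition is a dose and reporter likely to label efficiently. If I called every red fibroblast upper dermal, I'd overcount that population. If I demanded a blank lower dermis, I'd discard my best-induced mice.

The actual pattern has to be known. Sparse induction marks mainly arrector pili and dermal papilla. Efficient induction marks papillary dermis too, but also abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. Whether weakly expressing cells recombine or cells mix later is unresolved.

So I'll measure efficiency in a pilot litter, since dose alone won't tell me. For each mouse and fibroblast compartment, I'll divide red PDGFRα+ cells by all PDGFRα+ cells, keeping the sheath separate. I'll judge leakiness from uninduced controls, and no animal will fail for having reticular label.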